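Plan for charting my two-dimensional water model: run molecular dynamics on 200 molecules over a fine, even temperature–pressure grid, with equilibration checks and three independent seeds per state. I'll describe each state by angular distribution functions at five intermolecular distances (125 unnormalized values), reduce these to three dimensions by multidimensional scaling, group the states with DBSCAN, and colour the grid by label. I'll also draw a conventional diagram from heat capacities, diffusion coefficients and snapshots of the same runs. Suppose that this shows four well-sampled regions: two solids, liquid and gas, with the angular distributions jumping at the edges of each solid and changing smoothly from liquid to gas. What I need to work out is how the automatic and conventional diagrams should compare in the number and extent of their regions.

Consider what each step does to the path between liquid and gas. The angular distributions change smoothly along it, and your fine grid fills it with closely spaced points. Multidimensional scaling approximately preserves those spacings. DBSCAN then joins any points connected by a sufficiently dense chain, however different the two ends are. One continuous bridge is enough to merge the fluids, whereas a heat capacity ridge or rapid rise in diffusion lets you draw a conventional line between them.

Leaving the values unnormalized retains density information, which pulls liquid and gas apart and crowds dilute states together. That stretches the bridge without creating a gap. A small neighbourhood radius might break it where points are sparsest, but the cut would depend on your settings and grid spacing, and would probably bring noise labels or fragments elsewhere.

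Compression to three dimensions could also hide a solid's boundary, but that would require its jump to shrink to the ordinary spacing between neighbouring states. This is unlikely for distinct lattices, and you can check it against the original 125-dimensional distances.

Expect three automatic regions against four conventional ones. The two solids should match closely, apart from a few edge states, while one fluid cluster covers both liquid and gas. Seeds will reproduce that merger because it follows from DBSCAN's definition of a cluster. If you want the fluid divided, use k-means or Ward with four groups, or overlay density and diffusion, and label that line a crossover unless you find evidence of coexistence.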